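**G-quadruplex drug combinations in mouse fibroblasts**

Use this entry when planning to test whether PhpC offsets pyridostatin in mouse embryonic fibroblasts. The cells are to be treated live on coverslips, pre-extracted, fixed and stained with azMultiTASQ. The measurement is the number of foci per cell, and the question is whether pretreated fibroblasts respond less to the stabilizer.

The customary comparison sets both drugs against pyridostatin alone, which overlooks PhpC's own effect. In HeLa cells stained this way, PhpC raises cytoplasmic foci roughly four- to fivefold. Treat the fibroblast baseline as unknown until measured.

1. Seed untreated, pyridostatin-only, PhpC-only and combination coverslips, so that each response has its own reference.
2. Start with 20 µM PhpC for 1 h, then add 2 µM pyridostatin for 4 h, because these conditions work in human cells.
3. Process the coverslips together and use fixed thresholds, so that handling creates no differences. Score nucleus and cytoplasm separately, since the known shift is mainly cytoplasmic.
4. Examine untreated and PhpC-only counts first. Only matching baselines justify comparing the combination directly with pyridostatin alone.
5. For unequal baselines, report absolute and fold rises for pyridostatin over untreated and for the combination over PhpC alone, because a higher baseline shrinks ratios by itself.
6. Obtain independent evidence from DNA damage by staining a parallel set of four coverslips for γH2AX, using 10 µM pyridostatin.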